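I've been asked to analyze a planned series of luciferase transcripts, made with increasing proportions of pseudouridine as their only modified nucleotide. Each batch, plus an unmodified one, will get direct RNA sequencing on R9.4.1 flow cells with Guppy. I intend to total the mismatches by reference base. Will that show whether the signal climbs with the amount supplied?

When would those totals fool me? They would if I were using them to discover the modified base, because biotinylated cytidine pushes up U mismatches much as pseudouridine does. That job would call for ranking individual positions against controls. Here I already know that pseudouridine is the sole modification. Its pooled rise falls at U, the correct base, and follows dose. I'll sum the counts over reference U, calculate mismatches / (matches + mismatches) for each batch, and plot that against the proportion supplied, with the unmodified batch as zero.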